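How much can one amino acid swap take with it? I have been reading about a bacterial kinase that controls polysaccharide production. Replacing its tail tyrosines with phenylalanine should imitate the unphosphorylated state. It can imitate the phosphorylated state instead, probably because the missing hydroxyl also held neighbouring subunits together.

Then there is AMPK, an energy-sensing enzyme. When it is made in bacteria, replacing one cysteine also removes the self-phosphorylation that stabilises its drug pocket, possibly because oxidation of that cysteine drives the reaction. A working enzyme can then seem deaf to drugs. Both swaps alter more than was ordered.

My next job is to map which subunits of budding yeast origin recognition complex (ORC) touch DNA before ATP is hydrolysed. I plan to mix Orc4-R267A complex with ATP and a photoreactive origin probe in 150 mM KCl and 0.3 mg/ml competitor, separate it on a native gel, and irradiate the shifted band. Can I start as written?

I too am asking a substituted protein to represent one state of the normal one, although a side chain can support several functions. My arginine corresponds to the tyrosine or cysteine, and origin binding to the property that was supposed to survive. I would recover little complex, and might mistake weak crosslinks for contacts that need hydrolysis.

The reading only tells me where to look. The particular fact about R267A is that, in gel shifts this stringent, it lacks the roughly sevenfold ATP stimulation of wild-type binding, however normal its footprints look in milder buffer. Nor can I even things up with a kinase, as one can for AMPK.

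I will keep Orc4 intact and use ATPγS, which gives about as much bound complex as ATP. I will confirm that on my modified probe, beside ATP and nucleotide-free lanes, and check turnover if the incubation runs long, since ATPγS is slowly hydrolysed.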